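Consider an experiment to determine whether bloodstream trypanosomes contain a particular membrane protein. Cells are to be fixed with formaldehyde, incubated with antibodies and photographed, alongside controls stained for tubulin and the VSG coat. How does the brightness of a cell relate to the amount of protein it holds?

Antibodies report only epitopes they can reach and recognize. Assuming proportionality, signal above background equals a constant times abundance times the detectable fraction.

Direct 37°C fixation makes that fraction effectively zero for some proteins beneath VSG, even with Triton. Darkness therefore cannot establish absence. VSG and tubulin have their own fractions and still stain.

Cold preparation keeps those proteins detectable. Therefore, dilute with five volumes of ice-cold buffer, pellet (11,000 g, 2 minutes, 4°C), resuspend cold, and fix in 3% paraformaldehyde at 0°C for 10 minutes.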